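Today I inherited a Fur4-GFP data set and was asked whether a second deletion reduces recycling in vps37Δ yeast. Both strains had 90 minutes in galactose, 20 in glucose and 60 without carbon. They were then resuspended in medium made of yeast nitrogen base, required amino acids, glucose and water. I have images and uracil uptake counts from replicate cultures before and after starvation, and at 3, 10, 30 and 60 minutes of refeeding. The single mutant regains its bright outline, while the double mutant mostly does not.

Before I attribute poor recovery to a gene, I should check how new synthesis was stopped. Cycloheximide can hold endocytosed Fur4 inside even in vps37Δ, so a failure to recover in that drug would say little about the strain. These cultures relied on glucose repression, and the refeeding recipe contains no translation inhibitor. That concern does not apply, and I can analyze the time courses in the normal way.

1. I will subtract background from the uptake counts and put them on the same basis of cell number and assay duration.

2. I will confirm that both strains began with Fur4-GFP at the surface and lost it during starvation. The protein has to go in before I can score its return.

3. For every culture, I will calculate 100 × uptake / pre-starvation uptake. Using each culture's own baseline keeps differences in induction from passing for differences in recovery.

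4. I will plot those percentages against time since refeeding, with the end of starvation as time zero. The rise above that point is the activity regained.

5. I will compare the speed and extent of that rise between strains, showing the variation among replicates. The vps37Δ single mutant is my positive control. Wild type would not fill that role, because it sends the cargo to the vacuole.

6. I will match the curves to the images. Uptake should rise as the outline reappears. I will also note whether the double mutant's signal remains in puncta or ends up inside the vacuole, since either fate would reduce return.

If uptake agrees with the pictures, I will report that the second deletion reduces the return of Fur4 to the surface during the first hour of refeeding. That will not identify the step affected, but it answers what I was asked, and the existing experiment is adequate for it.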